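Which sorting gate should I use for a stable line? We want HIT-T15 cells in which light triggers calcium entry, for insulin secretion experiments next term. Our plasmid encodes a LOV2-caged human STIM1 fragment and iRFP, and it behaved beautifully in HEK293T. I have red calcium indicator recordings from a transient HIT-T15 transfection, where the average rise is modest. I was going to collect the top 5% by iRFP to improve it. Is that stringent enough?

That gate could collect your weakest responders. Your fragment has to open endogenous Orai, and in this line the calcium response can shrink as expression climbs. Good behavior in HEK293T gives no warning of it. Settle the construct first, and choose the gate afterward.

1. Reopen your recordings and outline cells across the entire iRFP range, keeping barely positive cells and those that did nothing.
2. Take F0 from frames before any blue light. Stay with the red indicator, since Fura-2 excitation can switch on LOV2.
3. Compute (F − F0)/F0 at one fixed time, starting around 100 seconds and adjusting to your traces.
4. Plot that against iRFP, look at the shape, and run a two-sided correlation test. This plot matters most, and I would expect it to run downhill.
5. Plot resting signal against iRFP too, because a raised F0 reduces the normalized response. For an independent check of leak, look for nuclear NFAT in cells fixed in the dark.
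6. Compare your plasmid with one carrying the actuator and human Orai1 on a single transcript. A Drosophila actuator with Drosophila Orai is a faster option, read at about 15 seconds, but it gets leakier with increasing expression. Do not mix human and fly parts.
7. Confirm that the added channel restores responses in bright cells. A flat plot with good responses counts as success.

With the matching channel supplied, brightness should matter little, so you can sort for modest expression. If your secretion experiments concern native Orai, keep the actuator alone and gate on whichever range responded best, probably the dim end.

The downward trend is not established for β-cells generally, and its mechanism is untested. Measure its steepness in your own stock, and image the sorted population again before collecting any insulin samples.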